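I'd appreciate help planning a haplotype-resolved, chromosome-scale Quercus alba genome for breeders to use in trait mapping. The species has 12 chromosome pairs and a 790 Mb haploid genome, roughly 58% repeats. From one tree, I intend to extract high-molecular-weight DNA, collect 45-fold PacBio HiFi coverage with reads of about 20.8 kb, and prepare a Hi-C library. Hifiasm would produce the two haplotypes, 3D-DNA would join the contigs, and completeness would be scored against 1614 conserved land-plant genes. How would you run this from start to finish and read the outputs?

HiFi reads of 20.8 kb span most oak repeats, and the tree's high heterozygosity helps separate its haplotypes. Hi-C then links contigs because sequences on the same chromosome make contact far more often than those on different ones. At roughly 22-fold coverage per haplotype, your design should deliver both sets of 12 chromosomes.

Extract DNA from young, dark-treated leaves, and collect roughly 50-fold Hi-C coverage from the same tree. Check genome size and heterozygosity with k-mers, run hifiasm in Hi-C mode, and remove organelle and contaminant contigs. Then scaffold each haplotype separately with Juicer and 3D-DNA.

Scaffolding can put a segment on the wrong chromosome, but with contigs many megabases long there are few joins to make, and a large error stands out as a broken diagonal with strong contacts elsewhere. The usual review in Juicebox handles this. Finish with 12 clean contact blocks per haplotype, then number and orient them against Quercus robur.

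As rough targets, each haplotype should total 750–830 Mb, with over 95% anchored, a Merqury quality value above 50, and at least 97% of the 1614 BUSCO genes complete, mostly as single copies. BUSCO measures gene content, while the contact map supports the ordering.

Finally, mask repeats and annotate genes using RNA-seq and protein evidence. Give breeders the better haplotype as their mapping reference, with the second and their alignment for examining alleles under trait peaks.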